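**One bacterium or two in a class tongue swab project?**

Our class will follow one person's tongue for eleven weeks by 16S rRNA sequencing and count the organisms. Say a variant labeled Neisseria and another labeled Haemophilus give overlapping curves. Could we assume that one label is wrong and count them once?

That would very likely lose an organism. These genera belong to different families, and such variants do sometimes move in near lockstep on human tongues. BLAST both against whole genomes of both genera and their close relatives. A provisional merge needs one genome containing both, plus read ratios consistent with its copy ratio. Similar sequences without a shared genome stay unresolved. Copies within a genome usually match at around 99%, so if each variant fits its own genus well but scores below about 90% against the other, count two.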